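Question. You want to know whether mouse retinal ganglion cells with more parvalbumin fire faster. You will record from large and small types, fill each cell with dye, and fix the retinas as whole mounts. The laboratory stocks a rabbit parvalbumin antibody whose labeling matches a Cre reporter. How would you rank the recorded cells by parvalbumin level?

Model answer. Staining would mean comparing amounts across unlike cells with a probe validated only for identifying positives. Such a probe may give more signal per molecule in one cell type than another, which can scramble a ranking.

Here, two parvalbumin antibodies can both match the reporter while large ganglion cells look dim with one and bright with the other. Nobody knows why, or which is right. If large cells fire fastest and are underdetected, a positive relationship could appear negative.

Even ranks therefore need an independent antibody. I would co-stain with a chicken antibody, preferably against another epitope, titrating both and including single-antibody controls for competition. Using the dye fills as masks, I would rank cells separately by each background-subtracted signal. I would accept a link to firing only if both rankings gave the same direction, with disagreement small beside the effect.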